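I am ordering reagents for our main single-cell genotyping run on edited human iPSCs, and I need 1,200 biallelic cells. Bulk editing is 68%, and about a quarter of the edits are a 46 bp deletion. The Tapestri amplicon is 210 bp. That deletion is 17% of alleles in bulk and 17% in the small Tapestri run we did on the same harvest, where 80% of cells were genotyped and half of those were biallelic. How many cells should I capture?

Aim for 3,000 captured cells, plus your normal margin for variation between runs.

The thing to rule out with this design is that a deletion longer than about 40 bp can be underreported from a short droplet amplicon, even when it spares the primers. With an untested amplicon, I would have budgeted on your small indels alone. However, your 46 bp allele has the same frequency in both assays on the same cells. Your panel recovers it, so no discount is needed.

1. Use your measured fractions directly. Dividing 1,200 by a biallelic fraction of 0.50 and a genotyping rate of 0.80 gives 3,000 cells.
2. Convert that to an input cell number with your facility's usual capture efficiency, and order reagents to match.
3. Keep the panel, library preparation and calling settings as they were, since those are the conditions you have checked.
4. Expect overall editing near 68%, and analyze the genotypes with your standard quality controls. There is no reason to redesign the amplicon.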